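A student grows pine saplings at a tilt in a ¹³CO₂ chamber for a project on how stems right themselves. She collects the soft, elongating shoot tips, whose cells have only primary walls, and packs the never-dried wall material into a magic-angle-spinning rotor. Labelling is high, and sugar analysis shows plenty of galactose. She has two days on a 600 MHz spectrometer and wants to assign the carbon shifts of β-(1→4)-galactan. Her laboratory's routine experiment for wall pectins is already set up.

**Question 1. The routine experiment is direct-polarisation INADEQUATE with fast recycling. When does it serve galactan poorly, and is this such a case?**

It serves poorly in compression wood. Galactan in those thick secondary walls is relatively immobile and disordered even when never dried, so its broad lines overlap cellulose and selecting for mobility does not isolate it. That material calls for cross-polarisation proton-driven spin diffusion with 30 ms mixing, followed by subtraction of opposite-wood slices at 78.5 and 69.5 ppm.

Tilted pines do form compression wood, but this student collected tissue with only primary walls. Her galactan is a pectic side chain in a hydrated wall, where it is normally mobile. She should go ahead with the routine experiment.

**Question 2. How should she record and assign the spectrum?**

She should seal the rotor to keep the walls wet and spin at about 12 kHz near room temperature. She then records direct-polarisation INADEQUATE with a 2 s recycle delay. Mobile carbons recover quickly between scans, whereas rigid cellulose is largely saturated, so galactan stands out.

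Two bonded carbons appear at the same double-quantum coordinate, which equals the sum of their shifts. Starting from C1 near 105 ppm, she finds its partner C2, looks for the next pair containing C2, and continues to C6. She should expect C4 near 78.5 ppm, C6 near 62 ppm, and C2, C3 and C5 within 72–76 ppm.

**Question 3. What would justify accepting the assignment?**

She needs narrow peaks that form a connected path through all six carbons, with shifts that agree with those known for primary-wall galactan. Her sugar analysis provides independent support. With that path in hand, she can report the shifts directly. She needs neither an opposite-wood reference nor any subtraction, because mobility has already separated the galactan from the cellulose.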